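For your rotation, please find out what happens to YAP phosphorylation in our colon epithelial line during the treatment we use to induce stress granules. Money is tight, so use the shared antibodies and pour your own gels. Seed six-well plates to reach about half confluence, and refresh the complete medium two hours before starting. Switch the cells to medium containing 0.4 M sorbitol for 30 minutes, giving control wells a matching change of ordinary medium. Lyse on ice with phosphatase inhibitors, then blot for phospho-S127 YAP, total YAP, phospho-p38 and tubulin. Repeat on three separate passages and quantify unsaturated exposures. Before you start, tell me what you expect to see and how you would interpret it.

I expect phospho-p38 to rise strongly, with little change in the amount of YAP or tubulin over 30 minutes. Phospho-S127 will probably rise too, since shrinkage and cytoskeletal disturbance can activate LATS, although I am less sure of that direction. Fresh serum can drive YAP dephosphorylation, but both sets of wells get the same medium change, and sorbitol dissolved in complete medium leaves serum essentially matched. Half confluence should keep basal phosphorylation low enough to reveal an increase.

I am more concerned about whether I will extract YAP equally from both. Sorbitol crowds the cytoplasm enough to condense proteins, and YAP could enter assemblies that a mild lysis leaves in the pellet. They may dissolve on dilution, but if they persist, I would be comparing most of the control YAP with a selected fraction of the treated YAP, while tubulin looked perfectly even.

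The antibody could also read treated YAP differently. Osmotic stress activates many kinases, and S127 has another serine immediately beside it, followed by a proline, making it a plausible stress kinase target. Phosphate on S128 could hinder antibody recognition or 14-3-3 binding even while S127 remained phosphorylated. I do not know whether our shared antibody tolerates that, and three passages would simply reproduce any such bias.

I will keep the treatment and replication as specified, but lyse directly in SDS buffer with the inhibitors, then heat, shear and load without discarding a pellet. If p38 responds and the ratio of phospho-S127 to total YAP rises consistently, I will report increased S127 phosphorylation, without inferring that YAP has left the nucleus or that granules caused it. If the ratio is flat or falls, especially with an upward shift in total YAP, I will report it as antibody reactivity, because added phosphate nearby could be hiding the site.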